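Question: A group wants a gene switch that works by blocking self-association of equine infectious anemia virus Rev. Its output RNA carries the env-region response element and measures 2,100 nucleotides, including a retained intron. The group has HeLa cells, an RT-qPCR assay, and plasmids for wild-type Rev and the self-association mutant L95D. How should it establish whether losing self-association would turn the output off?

Model answer: The task invites using a mutant to imitate the loss of a single activity. Because activities share parts of a protein, a mutation can remove more than intended, making the chosen activity seem indispensable. Deleting a polymerase loop can cripple the enzyme, for example, merely because the cut includes a hinge residue that touches DNA.

Here the convenient mutant, L95D, also disrupts nuclear localization, although nothing about its position would suggest so. It would silence the output whether or not multimers were needed, and the group might build a switch that never turns off.

The test therefore needs a mutant that reaches the nucleus. Fuse an SV40 nuclear localization signal to full-length L95D, just before the stop codon. Add E109K if possible, since it localizes normally, although its residual self-association can hide dependence. Verify localization by immunofluorescence and poor self-association by co-immunoprecipitation. Then compare cytoplasmic, nuclear and total RNA across Rev doses, against wild-type and no-Rev controls.

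Substantial export, which is likely at this length, would argue against the design. Since dependence tends to grow with transcript length, the group should also try extending the RNA to about 5,000 nucleotides, keeping its product and response element unchanged, and test the exact transcript it intends to use.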